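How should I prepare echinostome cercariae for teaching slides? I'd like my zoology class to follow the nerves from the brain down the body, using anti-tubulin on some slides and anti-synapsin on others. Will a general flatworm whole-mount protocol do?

Many such protocols digest with Proteinase K, which can hide nerves. In Schistosoma mansoni cercariae, that treatment impairs synapsin staining and often eliminates neural tubulin signal, although excretory structures still label. Assume echinostomes may behave similarly, and preview one slide per antibody.

For tubulin, fix normally and drop the digestion along with its SDS and post-fixation. For synapsin, try the schistosome recipe of 2 hours in 4% formaldehyde, 20 minutes in 1% SDS, the anti-Drosophila synapsin monoclonal and tyramide detection. Make both sets without the enzyme.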